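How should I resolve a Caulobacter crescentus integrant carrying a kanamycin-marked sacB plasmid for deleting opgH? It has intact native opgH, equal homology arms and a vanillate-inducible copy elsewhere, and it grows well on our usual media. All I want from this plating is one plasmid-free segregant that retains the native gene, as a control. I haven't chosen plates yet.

Resolving an opgH integrant is a step at which the medium can decide which products survive. Cells with altered envelope protection may be lost during selection despite growing well once established. That is why the depletion strain should be built in M2G with inducer: PYE can yield no deletants, probably because of its low osmolarity.

Such losses matter only if you need the deletants or want to measure their frequency. They may well occur on your plates, but the segregant you want keeps opgH under its own promoter.

Use ordinary PYE. Grow overnight without kanamycin, plate on PYE with 3% sucrose at 30°C, and patch for kanamycin sensitivity. Confirm the native locus and the inducible copy by PCR, then freeze your control.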